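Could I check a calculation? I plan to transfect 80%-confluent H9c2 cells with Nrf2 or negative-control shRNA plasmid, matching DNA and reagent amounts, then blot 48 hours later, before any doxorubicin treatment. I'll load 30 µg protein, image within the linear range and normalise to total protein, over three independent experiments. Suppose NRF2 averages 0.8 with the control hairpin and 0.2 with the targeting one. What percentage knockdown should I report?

Plasmid knockdown is most straightforward in readily transfected lines with an easily detected target. It relies on delivery to most cells, protein turnover within the experiment and a specific band. H9c2 cells can transfect less efficiently, but untransfected cells would only dilute the measured knockdown, and a fall this large implies substantial delivery. NRF2 turns over in tens of minutes, so 48 hours is ample. Its basal level is low and it migrates anomalously, near 100 kDa, but a band that falls with the targeting hairpin is likely to be the right one.

Transfection stress could itself raise NRF2, shifting the baseline. However, both groups receive the same amounts of DNA and reagent, so that effect is shared. It would distort the comparison only if the two plasmids stressed the cells very differently, which nothing here suggests. The control hairpin is therefore the appropriate denominator.

The calculation is (1 − 0.2/0.8) × 100 = 75%. Report a 75% knockdown of NRF2 protein relative to negative-control shRNA, at 48 hours and before doxorubicin, with the variation across the three experiments.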